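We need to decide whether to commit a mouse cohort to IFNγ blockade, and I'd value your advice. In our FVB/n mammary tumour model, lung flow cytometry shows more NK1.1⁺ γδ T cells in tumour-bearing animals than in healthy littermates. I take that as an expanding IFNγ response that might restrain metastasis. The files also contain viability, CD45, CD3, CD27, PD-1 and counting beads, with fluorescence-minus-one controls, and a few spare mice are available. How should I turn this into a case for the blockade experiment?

The usual approach counts NK1.1⁺ γδ T cells as IFNγ producers, but that borrows a C57BL/6J relationship that runs the other way in your strain. In FVB/n, NK1.1 is higher on CD27⁻, IL-17-biased cells, particularly Vγ6⁺ cells, the largest γδ subset in the lung. Your increase could therefore be pointing you at the wrong cytokine. Settle that before committing the cohort.

1. Reopen the files and identify all viable CD45⁺ CD3⁺ TCRδ⁺ single lymphocytes, removing NK1.1 from the gating hierarchy.
2. Divide them using the CD27 fluorescence-minus-one control. Treat the whole CD27⁺ fraction as IFNγ-biased and the CD27⁻ fraction as IL-17-biased. This is the change that matters most. Narrowing to CD27⁺ NK1.1⁺ cells has no proven advantage in FVB/n and may enrich stray Vγ6⁺ cells.
3. Overlay your original NK1.1⁺ population on these gates. If it is largely CD27⁻, CD3-bright and PD-1-high, you have probably been counting Vγ6⁺ cells.
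4. Use the beads to obtain numbers per lung for both fractions, and compare groups with the mouse as the replicate. Percentages alone could hide a CD27⁺ increase behind a larger CD27⁻ one.
5. Sort both fractions from your spare tumour-bearing and healthy animals. Expect only around 5,000 γδ cells from a healthy lung, mostly CD27⁻, and pool within groups if necessary.
6. Incubate the fractions for three hours with PMA, ionomycin and brefeldin A, and stain intracellularly for IFNγ and IL-17A. You need this check because support for the reversal is still slim, tumours may alter marker expression, and some CD27⁻ cells express Ifng.

If CD27⁺ numbers rise and the cytokine staining agrees, you have a reasonable basis for testing IFNγ blockade. If the expansion lies in CD27⁻ cells that make IL-17A, these data argue for investigating IL-17 instead.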